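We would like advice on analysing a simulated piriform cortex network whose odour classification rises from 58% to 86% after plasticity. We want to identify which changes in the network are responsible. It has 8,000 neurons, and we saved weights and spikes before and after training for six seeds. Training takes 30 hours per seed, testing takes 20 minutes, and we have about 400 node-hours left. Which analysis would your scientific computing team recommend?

We recommend transplanting weights between the saved networks and retesting with plasticity off. At one node per run, your budget buys 1,200 tests but only 13 trainings.

First reproduce 58% and 86%. Then, for each plastic connection class, insert the trained weights into the untrained network to test sufficiency, and revert them in the trained network to test necessity. Refit the classifier each time. With four classes, all 16 combinations across six seeds cost 32 node-hours.

If the excitation/inhibition balance shifted, scale each untrained class to its trained mean (two node-hours). Accuracy near 86% would mean balance suffices. For the classes that matter, shuffle weights among each neuron's inputs to separate specific wiring from total strength. Hybrids and shuffles may burst or fall silent, overstating the wiring's role, so repeat those with rates matched by bias currents and check synchrony.

Use the saved spikes to see whether odour responses separated or became less variable, and reserve 180 node-hours for retraining with the leading class frozen.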